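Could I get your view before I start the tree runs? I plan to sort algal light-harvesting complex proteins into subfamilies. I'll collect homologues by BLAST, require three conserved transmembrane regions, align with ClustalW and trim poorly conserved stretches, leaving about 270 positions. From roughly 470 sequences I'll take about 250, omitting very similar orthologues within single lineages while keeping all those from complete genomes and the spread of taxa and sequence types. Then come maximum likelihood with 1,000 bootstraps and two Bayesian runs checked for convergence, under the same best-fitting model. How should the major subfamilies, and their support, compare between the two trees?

Dropping nearly half the sequences deserves a thought, because sparse sampling can lengthen branches and change a topology. To matter, though, your pruning would have to remove the divergent or intermediate sequences that break up long branches. You are removing very similar orthologues while keeping the taxonomic spread and complete genomic sets, so you mostly lose short twigs whose information remains in their neighbours. That is unlikely to alter the subfamilies.

The tighter limit is having 270 positions for 250 sequences. That is generally enough for groups set apart by substantial stem branches, but short, ancient branches will carry few informative changes. Bootstrapping penalises such thin evidence heavily, whereas posterior probabilities can still be high.

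I would go ahead. With the same alignment and model, and converged runs, both trees should recover essentially the same major subfamilies. Posteriors will usually be higher, so a clade with roughly 70% bootstrap support may well reach 0.95 or more. Disagreements should fall mainly in the weakly supported backbone and among a few divergent sequences. Show both values, define subfamilies where both methods support them, and treat deep nodes with only Bayesian support as tentative.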